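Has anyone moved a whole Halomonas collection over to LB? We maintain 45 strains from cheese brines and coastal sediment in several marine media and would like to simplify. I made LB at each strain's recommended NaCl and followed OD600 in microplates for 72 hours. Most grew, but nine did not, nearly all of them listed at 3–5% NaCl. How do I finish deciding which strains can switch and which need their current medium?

Try 8% NaCl before excluding any of the nine. A recommended salt concentration applies to the medium it came with, and Halomonas often needs more in LB. Carrying the number across makes too many strains look dependent on marine ingredients. You can expect about three quarters of low-salt failures to grow with extra NaCl alone. Marine media contain other salts, so lost total salinity may contribute, but the cause is unsettled.

1. Mix 10 g tryptone, 5 g yeast extract and 80 g NaCl per litre. With premixed LB, subtract the salt already present. Use this as your default even for supposedly low-salt strains.
2. Make a fallback with 20 g total NaCl per litre, ideally running it in parallel.
3. Choose 28 °C or 37 °C, whichever is closer to the strain's recommended or isolation temperature.
4. Grow precultures in the medium being tested, and inoculate the original medium to check viability. Wait 14 days from frozen stock before declaring failure, as slow starts are common.
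5. Begin replicate curves at OD600 0.05, with separate blanks for every medium and salt level. Read to stationary phase, usually two to six days.
6. Fit ln(OD600) against time across at least two hours of exponential growth. The slope is the growth rate.
7. Pick the salt level using both rate and maximum OD600, since similar rates can hide different yields. Test each strain, because close 16S relatives can behave differently.
8. Subculture every rescue in the same broth, and record medium and NaCl together.

Strains that fail at the recommended level, 2% and 8% keep their current medium. Attribute that to a nutrient only if adding it restores growth.

Expect some strains to grow more slowly or thinly than before. Intermediate salt levels or magnesium might also work, but evidence is lacking, so test them separately if needed.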